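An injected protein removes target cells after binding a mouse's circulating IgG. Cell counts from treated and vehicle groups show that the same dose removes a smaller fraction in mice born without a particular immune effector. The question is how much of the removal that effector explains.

Write depletion as D(E, A), where E is effector status and A is the antibody pool. The observed gap is D(present, wild-type pool) − D(absent, knockout pool). Both inputs may differ, so antibodies could explain everything. Matching total IgG does not fix A, because subclass matters.

Therefore, give both genotypes, including vehicle controls, one batch of polyclonal IgG before challenge. The gap now approximates D(present, shared pool) − D(absent, shared pool). If it persists, a direct role is more plausible. If it closes, the effector is not required under these conditions.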